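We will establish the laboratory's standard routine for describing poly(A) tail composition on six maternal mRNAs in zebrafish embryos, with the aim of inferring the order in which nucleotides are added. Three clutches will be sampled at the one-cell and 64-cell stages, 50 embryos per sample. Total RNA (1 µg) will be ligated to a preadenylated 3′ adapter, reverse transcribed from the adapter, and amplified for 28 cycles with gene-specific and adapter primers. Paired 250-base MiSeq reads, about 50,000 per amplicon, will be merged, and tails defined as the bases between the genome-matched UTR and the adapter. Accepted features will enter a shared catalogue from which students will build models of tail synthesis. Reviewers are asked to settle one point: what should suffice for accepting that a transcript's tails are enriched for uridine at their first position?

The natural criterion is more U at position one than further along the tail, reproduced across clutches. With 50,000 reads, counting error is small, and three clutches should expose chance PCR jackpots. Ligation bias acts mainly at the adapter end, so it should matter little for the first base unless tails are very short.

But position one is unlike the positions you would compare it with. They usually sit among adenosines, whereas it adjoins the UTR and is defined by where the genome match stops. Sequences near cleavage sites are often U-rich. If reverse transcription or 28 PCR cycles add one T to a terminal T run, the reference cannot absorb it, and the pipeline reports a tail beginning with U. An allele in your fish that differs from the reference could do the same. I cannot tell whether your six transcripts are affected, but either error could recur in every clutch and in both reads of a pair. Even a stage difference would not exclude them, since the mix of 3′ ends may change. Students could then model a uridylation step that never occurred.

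A useful confirmation must be able to fail when the original result is wrong. Deeper sequencing and reanalysis keep the same library, further clutches repeat the same chemistry, and Sanger clones inherit the same ligation and amplification. Any distortion introduced by those steps, whether it alters bases or favours certain molecules, would pass all of these tests. Randomly primed RNA-seq of ribodepleted RNA avoids the adapter-anchored, gene-specific PCR, so its junction reads are free to disagree.

Nothing in your protocol predicts whether they will. The discrepancy was found only by experiment, and the evidence for it is limited: amplicons can put U first in something approaching half of tails, while RNA-seq finds it there in a few percent. Slippage is just one suspected cause, and junction uridine can also be real.

Accept a transcript as enriched only when such RNA-seq, at the same stage, shows U concentrated at position one at a comparable frequency. Collect at least a few dozen junction reads per transcript, which will resolve a discrepancy that large, and report the counts for each method. Sequence the mothers across the cleavage site to exclude an encoded U. Until a feature passes, label it as possibly technical and keep it out of the students' models of tail synthesis.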